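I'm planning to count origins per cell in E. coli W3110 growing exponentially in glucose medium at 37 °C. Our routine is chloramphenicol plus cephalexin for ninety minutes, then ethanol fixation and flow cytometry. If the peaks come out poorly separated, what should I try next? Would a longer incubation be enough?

Waiting longer may sharpen them, but you are relying on a partly active sample to preserve its starting state. Reactions left running can alter it without spoiling your quality check. Concentrated haemoglobin dialysed overnight can lose binding to a partner, probably through oxidation, and a normal spectrum doesn't rule that out.

Similarly, origins that fire after drug addition eventually give finished chromosomes, so you could get beautiful peaks and too high a count.

Chloramphenicol can let initiation run on longer than rifampicin does, probably because it spares transcription, adding perhaps a quarter to the mean. Extra time won't undo that. Try rifampicin at 300 µg/ml with cephalexin at 36 µg/ml for about four hours. Experience varies among labs, so run chloramphenicol plus cephalexin equally long on half of the culture, compare the means, and read the chloramphenicol value as an upper bound.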